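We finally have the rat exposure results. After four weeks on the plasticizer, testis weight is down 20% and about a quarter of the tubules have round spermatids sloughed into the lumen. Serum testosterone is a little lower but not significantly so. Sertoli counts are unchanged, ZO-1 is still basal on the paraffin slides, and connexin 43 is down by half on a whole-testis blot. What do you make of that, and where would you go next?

This looks like Sertoli cell dysfunction with loss of spermatid adhesion, a familiar pattern with phthalates. Normal Sertoli counts don't establish normal function, and basal ZO-1 doesn't prove a tight barrier or even a continuous junctional network. Sections cut that network edge-on, so intact and fragmented junctions can look alike. The connexin 43 drop is a lead, but whole-testis blots include Leydig cells and shift with germ cell loss. Androgen deficiency remains the main alternative, since it also detaches round spermatids and serum testosterone is noisy.

I would go in this order:

1. Stage your existing material with PAS-hematoxylin. Loss concentrated at stages VII to VIII suggests low androgen, while vacuoles and broader loss favor direct Sertoli injury. Round cells in the epididymis confirm that sloughing isn't a handling artifact.
2. Measure intratesticular testosterone and serum LH, and check seminal vesicle weights if recorded.
3. Stain for connexin 43, claudin-11 and espin, comparing stage-matched tubules with the rat as your unit. Changes in tubules that still look intact are less likely to be secondary.
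4. Sample a new cohort at one, two and four weeks, with a biotin tracer in one testis, to see whether connexin loss or leakage precedes sloughing. Tease some tubules from the other, stain them whole for ZO-1, and judge continuity face-on in confocal stacks of the near wall. This may miss mild defects, and control rats must show a connected mesh before you trust any breaks.

If intratesticular testosterone is substantially down, add a rescue arm dosed to restore testicular levels, since low replacement doses suppress LH and can worsen the lesion.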